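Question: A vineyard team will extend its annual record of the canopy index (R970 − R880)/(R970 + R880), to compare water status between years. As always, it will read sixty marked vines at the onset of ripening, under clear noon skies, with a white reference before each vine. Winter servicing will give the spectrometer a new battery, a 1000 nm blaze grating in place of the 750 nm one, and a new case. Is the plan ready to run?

Model answer: Changing sunlight is the obvious worry, but clear noon skies and a reference before every vine deal with that.

More important, part of the measuring system changes exactly where the comparison is made. A component common to all observations in a set can shift them together without widening their spread. In brain imaging, for example, the network layer that best matches a region can be consistent across listeners yet change with the scoring method.

Here the vines are the listeners and the grating is the scoring method. Sixty vines could give a precise step in the record that would be mistaken for a wetter or drier year. Its direction is unknown.

The plan therefore needs an addition. Over wheat, different optical configurations can give offset 970 nm indices even after white referencing, possibly because stray light and residual dark signal matter where the detector is weak. For vines this is a suspicion, which paired readings would settle.

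Before servicing, borrow a unit with the new configuration and read the same vines simultaneously with both, spanning wet to dry and matching height, view, panel and smoothing. Plot old minus new against each pair's mean. Add the average difference to future values if the plot is flat, and otherwise fit a Deming regression. After servicing, pair the team's own unit with the borrowed one and correct any remaining difference between them, then validate on other vines another day and include the uncertainty of both calibrations in comparisons between years.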